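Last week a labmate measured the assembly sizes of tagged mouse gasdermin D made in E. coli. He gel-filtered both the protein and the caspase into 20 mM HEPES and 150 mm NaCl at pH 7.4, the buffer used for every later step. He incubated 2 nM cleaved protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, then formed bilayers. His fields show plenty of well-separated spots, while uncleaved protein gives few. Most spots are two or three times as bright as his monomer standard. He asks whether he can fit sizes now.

Most people would fit the brightness histogram with a series of Gaussians, and here that is the right thing to do.

Such a fit can mislead when nanomolar gasdermin D has been incubated with a reductant. DTT, TCEP or 2-mercaptoethanol at 1 mM can suppress stable membrane association, leaving only a remnant to measure, and stocks can carry these agents in unnoticed. That effect is not consistent across laboratories, so anyone using a reductant should compare spot counts with and without it. However, he exchanged both proteins into plain HEPES and salt and kept to that buffer. There is no reductant to remove and no reason to repeat the experiment.

He can proceed with the ordinary analysis.

1. He should record spots per area for the cleaved and uncleaved samples, using the same detection settings and correcting for any dilution after incubation.
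2. He should subtract local background from each spot's integrated intensity and exclude overlapping spots.
3. He should take the unit brightness, m, from the monomer standard imaged at the same illumination and exposure. Early frames are best because bleaching lowers the apparent size.
4. He should fit Gaussians centered at m, 2m, 3m and so on. Each component's share of the total area gives the fraction of spots with that many fluorescent tags.
5. He should correct those fractions for dark tags, treating the number of visible tags in each assembly as binomial, with a probability equal to the tag's fluorescent fraction.
6. He should report the corrected distribution beside the density, with the variation between independent preparations.

A population made up mainly of dimers and trimers is expected at 2 nM, so the small sizes need no troubleshooting. Larger assemblies would be expected at 20 nM. He can report the result as the size distribution of membrane-bound protein at his stated concentration. Whether the preparation permeabilizes membranes is a separate question for a leakage assay.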